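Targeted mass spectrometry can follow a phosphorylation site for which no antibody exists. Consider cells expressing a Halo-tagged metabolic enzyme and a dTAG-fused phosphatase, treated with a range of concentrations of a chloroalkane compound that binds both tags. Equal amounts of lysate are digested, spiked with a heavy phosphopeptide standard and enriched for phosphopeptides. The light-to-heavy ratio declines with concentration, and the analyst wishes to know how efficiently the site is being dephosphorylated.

A phosphopeptide's amount depends on both the abundance of its parent protein and the fraction phosphorylated. The heavy standard corrects for recovery and instrument response, but cannot separate these two quantities. This matters because chloroalkane bridges can deplete Halo fusions dose-dependently while leaving the surviving protein phosphorylated.

Reserve some digest before enrichment and quantify several target peptides that carry no modification sites. Express all measurements relative to vehicle, then divide the phosphopeptide fold change by the protein fold change. If both halve, the quotient is one, and no dephosphorylation has been shown.

Repeat the titration with matched expression of active phosphatase, inactive phosphatase and dTAG alone. Productive recruitment lowers the quotient only with compound and active enzyme. Protein loss across all three indicates compound-driven depletion.

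Where only depletion occurs, retest the same phosphatase using bromoTAG, dTAG and the non-covalent bridge BDPIC, initially at 100 nM for two hours. This pairing supports rapid dephosphorylation of TFEB, which Halo bridges can merely deplete. The reason is not established, so each target needs its own validation.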